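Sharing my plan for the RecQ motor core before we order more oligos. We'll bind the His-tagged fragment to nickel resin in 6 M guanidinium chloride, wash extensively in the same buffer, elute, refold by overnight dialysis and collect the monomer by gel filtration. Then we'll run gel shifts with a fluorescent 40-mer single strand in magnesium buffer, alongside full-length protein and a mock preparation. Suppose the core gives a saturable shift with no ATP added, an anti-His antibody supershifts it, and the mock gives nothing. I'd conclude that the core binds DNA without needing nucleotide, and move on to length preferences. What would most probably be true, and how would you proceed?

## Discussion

My first concern is whether adding no ATP really means no nucleotide is present. An ATPase purified natively can carry ATP or ADP from the cells, but unfolding in 6 M guanidinium and washing extensively should remove it, along with bound nucleic acid. Nothing in the refolding or binding buffer supplies more, and magnesium alone can't substitute.

Could a host protein be responsible? A trace of SSB would shift a 40-mer very effectively, but the denaturing wash and blank mock argue against that, and the supershift places the tagged fragment in the complex.

Then I consider what the protein might do during the incubation. Refolded material can aggregate with time or concentration and trap DNA. Collecting the monomer reduces that risk, and a saturable band that enters the gel and supershifts doesn't look like trapping. A contaminating nuclease could work in magnesium, but it would give faster-running products, visible on the same gel. Incomplete refolding would lower the active fraction and weaken apparent affinity without creating a false independence from nucleotide.

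Does the result make mechanistic sense? The two RecA-like domains form the single-strand binding track in this helicase family, and ATP turnover modulates their grip. Binding without nucleotide is what I would expect, even if the core binds more weakly than full-length protein with its accessory domains.

Most probably, then, the core really does bind single-stranded DNA without nucleotide. I'm quite confident of that reading and would order the length series. I would include unlabelled versions as competitors, so the ranking doesn't depend on contacts with the dye or on short complexes surviving electrophoresis. I would also compare lengths using one fresh preparation, with probe well below the apparent dissociation constant, so that differences in active fraction don't distort the comparison.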